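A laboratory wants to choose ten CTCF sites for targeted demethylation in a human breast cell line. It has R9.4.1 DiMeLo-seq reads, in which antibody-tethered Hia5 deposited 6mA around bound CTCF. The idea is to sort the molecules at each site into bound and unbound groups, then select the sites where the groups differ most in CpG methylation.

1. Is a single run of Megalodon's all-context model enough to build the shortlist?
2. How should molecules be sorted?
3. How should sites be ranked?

1. No. Neighbouring 6mA badly degrades that model's CpG calls. Bound molecules carry the most label, so errors concentrate in one group and could create or erase a difference.
2. Sort them by a separate nanoHiMe analysis of 6mA in windows of around 50 bp, setting the threshold against an IgG control.
3. Obtain CpG calls from a hidden Markov model caller, Nanopolish or nanoHiMe, since either stays accurate in both groups. Retain calls with absolute log-likelihood ratios of at least 1.5, then rank by the unbound minus bound methylated fraction.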